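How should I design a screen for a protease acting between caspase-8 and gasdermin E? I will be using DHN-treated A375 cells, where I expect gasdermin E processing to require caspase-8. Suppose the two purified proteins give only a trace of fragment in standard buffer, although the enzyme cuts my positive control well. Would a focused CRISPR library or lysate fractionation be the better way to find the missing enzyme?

There may be no missing enzyme. Caspase-8 cuts gasdermin E itself, weakly in standard buffer and markedly better at pH 6.5. Since DHN acidifies A375 cells, a trace of product at neutral pH is a poor reason to start a screen. Your positive control shows that the enzyme is active, but says little about whether the buffer suits this substrate.

Prepare your reaction buffer with 25 mM each of MES and HEPES, and set portions to pH 6.5, 7.0 and 7.4 at 37 °C. Incubate 2 µM gasdermin E in each, with and without 100 nM caspase-8. Collect samples at 0, 30 and 120 minutes, and compare the proportion cut on one gel. At pH 6.5, both a caspase inhibitor and the D270A substrate should abolish the fragment.

Clear cleavage that passes those controls establishes a direct reaction at that pH. Even weak cleavage throughout would call for checking enzyme activity, dose and time before searching for an intermediate. Put the library order on hold and run the acidic digest first.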